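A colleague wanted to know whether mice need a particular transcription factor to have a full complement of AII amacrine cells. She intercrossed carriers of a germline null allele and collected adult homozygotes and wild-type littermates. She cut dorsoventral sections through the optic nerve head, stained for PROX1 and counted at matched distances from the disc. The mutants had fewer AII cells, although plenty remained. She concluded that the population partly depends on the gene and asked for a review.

Most people would start by comparing matched dorsoventral sections, as she did, and here that is the right choice. The plane becomes a concern with a conditional driver such as Rx-cre, which can recombine fully in nasal retina while missing cells elsewhere. Those cells keep the gene and make the loss look milder. Her homozygotes inherited two null alleles, so every cell lacks a working copy. There is no deletion map to draw and no reason to recut the eyes.

She can finish the analysis in the ordinary way.

1. Check each animal against its genotyping record, then code the slides so that the counter cannot tell the groups apart.
2. Keep sections through or close to the optic nerve head. Reject oblique or torn ones, and space the chosen sections so that no nucleus appears twice.
3. Retain the same dorsal and ventral counting positions in both groups, because cell density varies with location even in normal retina.
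4. Count the bright PROX1 nuclei next to the inner plexiform layer. Other retinal cells also express PROX1, so apply the same criteria for position and brightness throughout.
5. Divide by the length of retina examined, using sections of equal thickness, and average within each mouse. Compare genotypes with the mouse as the unit, giving the reduction and its confidence interval.
6. Repeat the count with an independent AII marker to check that the cells are missing and have not merely lowered their PROX1.
7. If she wants cells per retina, wholemount the other eye, sample one central and one peripheral field in each quadrant, and multiply mean density by retinal area.

Provided the second marker agrees, her conclusion stands. The gene is needed for normal AII numbers, and some AII cells can form and persist without it.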